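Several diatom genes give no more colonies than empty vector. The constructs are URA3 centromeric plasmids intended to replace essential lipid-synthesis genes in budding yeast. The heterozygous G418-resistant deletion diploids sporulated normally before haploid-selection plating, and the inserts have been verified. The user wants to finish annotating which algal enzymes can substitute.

Hold those annotations, because plating can miss approximately one working gene in three, even with successful native controls. Dissect each negative and both controls onto nonselective agar, allowing a week's growth. Score recurring tiny or third spores as rescued when they grow on G418 and without uracil but die on 5-FOA. Enter a negative only if none appear among tetrads yielding about fifteen plasmid-bearing wild-type spores and both controls behave. Support for this rate is thin and reports conflict, so track your own reversals.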